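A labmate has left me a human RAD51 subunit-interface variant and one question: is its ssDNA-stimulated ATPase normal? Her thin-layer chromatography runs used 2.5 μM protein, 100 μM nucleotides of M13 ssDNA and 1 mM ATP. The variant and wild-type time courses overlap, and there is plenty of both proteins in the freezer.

I should repeat the comparison around 7.5 μM nucleotides, which is 3 per protomer. Her ratio was 40. Wild-type activity rises and then falls as DNA increases, so that much DNA can erase a nearly twofold advantage over a variant.

With protein and ATP unchanged, I will run both at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. A shorter peak at the same ratio suggests slower turnover, whereas a later peak suggests impaired binding or assembly. I can only judge normality with wild type near its peak.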